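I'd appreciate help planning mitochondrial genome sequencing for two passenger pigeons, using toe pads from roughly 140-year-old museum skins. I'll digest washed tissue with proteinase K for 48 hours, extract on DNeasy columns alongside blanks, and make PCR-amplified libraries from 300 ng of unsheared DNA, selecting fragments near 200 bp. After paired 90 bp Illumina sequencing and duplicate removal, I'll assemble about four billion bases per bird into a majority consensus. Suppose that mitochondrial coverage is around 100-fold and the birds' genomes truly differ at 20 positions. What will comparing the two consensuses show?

The two consensuses should be nearly identical, differing at the 20 true positions, provided those sites are covered and assembled in both birds. Across a mitochondrial genome of roughly 17,000 bases, that is about 0.12% divergence, or 99.88% identity.

The natural worry with 140-year-old skins is cytosine deamination, which makes C read as T, or G as A on the opposite strand. Could that add false differences? To change a majority consensus, damage would have to affect more than half of the independent molecules covering one position. In skins of this age, it typically affects a few percent of cytosines at fragment ends and fewer in the interior. Because fragments break at different places, any given site lies in the interior of most of its reads. At 100-fold coverage, you might see one or a few damaged reads at a site, against more than 90 carrying the correct base.

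Duplicate removal is what makes that vote meaningful, since it prevents one damaged molecule from being counted many times after PCR. Random polymerase and sequencing errors are outvoted in the same way. Nuclear copies of mitochondrial sequence should also be a small minority, because four billion bases gives at most about threefold coverage of a pigeon's nuclear genome, compared with your 100-fold mitochondrial depth.

When you align the consensuses, expect most of the differences to be transitions, concentrated in the control region and at third codon positions. That is the normal pattern of mitochondrial variation, so C/T differences between the birds are not in themselves a sign of damage. At each of the 20 sites, you should see nearly all reads from one bird supporting one base and nearly all reads from the other supporting the alternative.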